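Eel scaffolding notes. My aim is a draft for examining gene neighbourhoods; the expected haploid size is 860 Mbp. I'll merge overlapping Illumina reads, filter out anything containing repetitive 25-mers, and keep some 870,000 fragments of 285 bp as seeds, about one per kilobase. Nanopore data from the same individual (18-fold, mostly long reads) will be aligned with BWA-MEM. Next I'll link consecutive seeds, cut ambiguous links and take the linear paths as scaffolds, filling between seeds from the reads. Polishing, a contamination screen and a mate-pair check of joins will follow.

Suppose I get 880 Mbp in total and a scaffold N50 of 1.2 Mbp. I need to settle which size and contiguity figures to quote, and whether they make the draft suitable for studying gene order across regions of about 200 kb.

Seed length could affect how reliably noisy reads align, but 285 bp is only about 6% longer than, say, 270 bp. With seeds roughly every kilobase and 18-fold coverage, long reads can bridge an occasional missed seed. Alignment would have to deteriorate drastically to make megabase scaffolds inadequate for your purpose, and your figures already describe the seeds you used.

False joins matter more for gene order, since they can inflate N50. However, unique seeds, cutting ambiguous links and the independent mate-pair check address this directly. Errors would need to recur every few hundred kilobases to spoil most neighbourhoods, which is unlikely if that check is satisfactory.

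Quote 880 Mbp of assembled sequence and a scaffold N50 of 1.2 Mbp, provided these are the values after polishing, contaminant removal and breaking unsupported joins. Give 860 Mbp separately as the expected size; the 2% excess is unremarkable, though it does not prove completeness. The draft is suitable for gene order across 200 kb, since half the assembly lies in scaffolds at least six times that long. Some loci will fall on short scaffolds or near ends, so check flanking sequence for each, and inspect spanning reads for any surprising rearrangement.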